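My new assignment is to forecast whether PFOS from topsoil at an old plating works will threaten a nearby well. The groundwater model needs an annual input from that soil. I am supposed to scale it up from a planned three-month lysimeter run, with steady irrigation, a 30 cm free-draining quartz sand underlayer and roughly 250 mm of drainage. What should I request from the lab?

I need the sand analysed, or my forecast could be falsely reassuring. A thick, drained underlayer stores PFOS, and months go by before the main rise reaches the outlet. Scaling up early leachate would carry that shortfall into every modelled year.

I'll request paired drip tests first, with and without sand, at realistic concentration and unsaturated flow. If the extra lag eats substantially into 250 mm, we'll see whether thinning or removing the sand helps in small soil units, watching fines and moisture.

I'll base the model's input on leachate PFOS plus whatever the bed has accumulated.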